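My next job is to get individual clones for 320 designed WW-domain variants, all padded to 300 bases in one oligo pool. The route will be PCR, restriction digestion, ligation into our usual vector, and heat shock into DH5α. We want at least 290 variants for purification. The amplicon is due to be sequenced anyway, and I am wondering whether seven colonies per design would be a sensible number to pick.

Seven per design could look ample on the amplicon counts, but that is the best case. Equal lengths do not stop cloning from skewing a pool. Recovery may land only about ten points under the prediction, or I may get just half the variants even at twenty picks each. Nobody knows why. Unequal insertion or growth is an untested possibility, as is having too few independent transformants.

So I need to measure the colonies. I will refrigerate some plates and scrape the remainder, collecting far more than the 2,240 colonies I had in mind. I will sequence that plasmid prep next to the amplicon with as little PCR as possible. At matched depth, I will simulate draws from each, leaving undetected variants unrecovered and discounting faulty or mixed clones. That will show roughly how much skew I have, though not its source.

If 290 is reachable only from the amplicon, I will redo the cloning and measure again. If the colony simulation gets there, its number is the one I will pick.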